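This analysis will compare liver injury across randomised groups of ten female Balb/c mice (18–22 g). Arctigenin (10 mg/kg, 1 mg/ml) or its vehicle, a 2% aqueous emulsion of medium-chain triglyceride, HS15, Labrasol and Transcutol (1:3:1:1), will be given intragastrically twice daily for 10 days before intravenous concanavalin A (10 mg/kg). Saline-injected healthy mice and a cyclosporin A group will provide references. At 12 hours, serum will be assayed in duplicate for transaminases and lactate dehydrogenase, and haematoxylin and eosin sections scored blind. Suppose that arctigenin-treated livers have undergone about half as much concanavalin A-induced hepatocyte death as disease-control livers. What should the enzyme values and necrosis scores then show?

Your two readouts follow hepatocyte death by different routes: enzymes leak from damaged cells into serum, while sections show the area lost. At 12 hours after concanavalin A, transaminases are usually near their peak and necrotic patches are visible, so both should register a halving of injury.

I would first consider whether the assays could compress the difference. Disease-control alanine aminotransferase may reach thousands of units per litre, beyond the linear range of most kits. If both groups exceeded that range they could look alike, but routine dilution of high samples prevents this. Lactate dehydrogenase and aspartate aminotransferase also come from muscle and blood cells, so their fall may be less than proportional. That background would have to rival the liver's contribution to obscure protection, which is unlikely for the transaminases unless injury is very mild or samples are badly haemolysed.

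The vehicle also deserves a thought, since its surfactants can alter gut permeability. However, each roughly 0.2 ml dose contains only about 4 mg of excipients, and your disease controls receive the same emulsion. Any effect on susceptibility should be small and shared between the groups.

You should therefore see clearly lower enzymes and less necrosis with arctigenin. Expect the rise in alanine aminotransferase above healthy values to be roughly halved. For illustration, if healthy mice read 40 U/L and disease controls 4,000 U/L, treated mice would read around 2,000 U/L. Aspartate aminotransferase should behave similarly, with lactate dehydrogenase falling somewhat less predictably. Sections should show fewer or smaller necrotic foci covering about half the area, although an ordinal score may drop by only about one grade. Treated mice should remain clearly abnormal compared with the saline group, while cyclosporin A should give strong protection.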